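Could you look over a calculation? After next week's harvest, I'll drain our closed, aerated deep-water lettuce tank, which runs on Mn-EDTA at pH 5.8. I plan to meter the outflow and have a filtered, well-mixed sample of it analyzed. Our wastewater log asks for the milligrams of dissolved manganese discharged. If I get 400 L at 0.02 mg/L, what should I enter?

Most people would multiply concentration by volume, and here that is correct. Manganese figures mislead when loss from the solution is read as plant uptake, because in closed, aerated deep-water lettuce about half the supply appears in neither the crop nor the liquid. Your log, though, asks only what is dissolved in the outflow, which you will measure directly. Wherever the rest has gone, that amount is the same. With your supposed readings, multiply 400 L by 0.02 mg/L and enter 8 mg.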